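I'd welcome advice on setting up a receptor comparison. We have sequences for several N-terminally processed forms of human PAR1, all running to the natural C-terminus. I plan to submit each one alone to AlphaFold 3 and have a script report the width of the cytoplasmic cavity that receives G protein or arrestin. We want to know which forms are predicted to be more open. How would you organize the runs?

A quick table of widths would count filled cavities as empty ones. Given human PAR1 alone, AlphaFold 3 frequently puts the disordered C-terminal tail inside that cavity, where it probably displaces the helices you are measuring.

Start with about 25 models per form and count those with tail residues inside. If there are none, keep your sequences and inspect the final set too.

Otherwise, rerun the same seeds with the input ending at residue 390, in full-length numbering. You need fresh predictions, because erasing the tail from finished models moves no other atom. Confirm that helix 8, just after the last transmembrane helix, still folds, and that a nearby endpoint gives similar results.

Plot the 200–314 and 290–375 alpha-carbon distances for both inputs, comparing whole distributions and the share of narrow models. Then expand to 100 models per form, using 20 seeds with five models each.

If the distributions agree at that size too, either input serves. If even one form shifts, report the shift and compare all forms with the identical truncation.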